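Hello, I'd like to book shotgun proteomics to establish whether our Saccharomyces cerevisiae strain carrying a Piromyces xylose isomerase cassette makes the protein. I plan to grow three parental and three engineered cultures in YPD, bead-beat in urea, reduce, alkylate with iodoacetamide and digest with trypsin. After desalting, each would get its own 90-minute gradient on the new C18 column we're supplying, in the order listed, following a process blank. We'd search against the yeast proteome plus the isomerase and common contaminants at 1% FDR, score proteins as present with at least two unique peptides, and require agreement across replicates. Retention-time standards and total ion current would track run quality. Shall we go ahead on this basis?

The isomerase first has to get from the cell into the digest, so I'll start there. It should be cytosolic, which makes loss to the medium unlikely, and bead-beating in urea should recover it even if some is poorly folded. YPD could suppress expression from a glucose-repressed promoter, but these cassettes normally use strong constitutive ones, and nothing you describe suggests otherwise.

During preparation, urea can carbamylate lysines and peptide amino termini, hiding those peptides from the search. That mainly matters with heating or old solutions, and you propose neither. Desalting will also lose some very hydrophilic peptides. However, a protein of roughly 49 kDa should give many usable tryptic peptides, and you need only two.

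On the column, my main worry would be isomerase peptides lingering and appearing in a parental run. Your order deals with that, since the column is new and the blank and parental samples precede any engineered material. Carryover between engineered runs could flatter their agreement, but the protein would still have come from the engineered strain. A fresh column can also adsorb peptides and drift early on. Your standards and ion current should reveal serious trouble, and modest drift matters little for a presence call.

Could something else be mistaken for the isomerase? Baker's yeast has no native counterpart, contaminants are in the database, and the parental cultures control for peptides from the medium. Two unique peptides recurring only in engineered samples are very unlikely to be chance matches. Detection would not establish activity, but you are asking only whether the protein is made.

I'm fairly confident that the risk of a misleading result is low, so please go ahead as planned, in the order you listed.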